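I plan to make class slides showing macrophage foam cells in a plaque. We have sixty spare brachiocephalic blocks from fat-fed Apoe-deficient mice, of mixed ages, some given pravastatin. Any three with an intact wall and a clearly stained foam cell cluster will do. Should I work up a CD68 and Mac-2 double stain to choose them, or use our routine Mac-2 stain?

With one marker and such mixed material, I'd first ask what goes unseen, since a selective stain makes anything lacking its target look absent. Mac-2 does miss plaque macrophages, more in advanced lesions and fewer after statins. If you were comparing content between these mice, you'd need CD68 for the total and the Mac-2-positive fraction alongside.

That error only matters, though, when you interpret an amount or a blank. You need three good positive examples. Some macrophages will surely go unstained, but they can't remove a cluster that you can see. At worst you'll pass over a usable block, and you have plenty.

Use the routine Mac-2 stain. Look for labelled cells with foamy cytoplasm inside a well-preserved artery, and stop when you have three blocks.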